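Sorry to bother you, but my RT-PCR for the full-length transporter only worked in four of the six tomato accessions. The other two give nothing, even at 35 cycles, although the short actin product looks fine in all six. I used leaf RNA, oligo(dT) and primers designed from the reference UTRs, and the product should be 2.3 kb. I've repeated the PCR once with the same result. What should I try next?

Try new primers first, because the likeliest cause is a mismatch or indel under a UTR primer in those two accessions, especially if they are wild relatives. Order a pair at the start and stop codons, plus a pair giving a short product across an intron near the 3′ end. Run both on the existing cDNA, with a working accession alongside.

If the new full-length pair works, the UTRs were the problem. Combining each old primer with a new partner will show which end differs. While you wait for the order, try annealing 3 to 5°C lower, with about three minutes of extension for Taq.

If only the short product appears, suspect incomplete cDNA, since a small actin product amplifies even from degraded RNA. Check the RNA on a gel and re-extract if it's smeared. Then repeat the reverse transcription with an enzyme such as SuperScript IV at 50 to 55°C. Amplifying two overlapping halves is a good fallback, and RACE will recover an end that really differs.

If neither appears, the gene is probably weakly expressed in those leaves, or disrupted. Test the short pair on genomic DNA, allowing for the intron. If the gene is there, try roots or inducing conditions, or sequence its exons directly. If several genomic pairs fail while a control gene works, you may have found a deletion.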